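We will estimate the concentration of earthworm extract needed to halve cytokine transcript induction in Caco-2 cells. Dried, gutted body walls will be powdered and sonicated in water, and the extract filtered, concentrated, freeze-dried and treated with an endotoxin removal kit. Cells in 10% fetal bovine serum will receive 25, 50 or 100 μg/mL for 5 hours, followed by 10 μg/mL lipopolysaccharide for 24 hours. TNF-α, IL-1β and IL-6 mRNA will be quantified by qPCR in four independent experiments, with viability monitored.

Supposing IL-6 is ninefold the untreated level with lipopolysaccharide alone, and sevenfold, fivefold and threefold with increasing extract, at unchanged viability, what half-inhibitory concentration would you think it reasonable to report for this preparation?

Induction should be measured above the untreated baseline of one, so lipopolysaccharide adds eight units. The extract leaves six, four and two, corresponding to 25%, 50% and 75% inhibition.

Could endotoxin left in the extract distort this? Even a generous 0.01% by weight after clean-up would supply only 10 ng/mL at the top dose, a thousandth of the challenge. Caco-2 cells respond weakly to endotoxin, so such traces are unlikely either to stimulate them or to desensitize them during pretreatment. Unchanged viability also argues against toxicity.

Report a half-inhibitory concentration of approximately 50 μg/mL for IL-6 mRNA induction, with uncertainty estimated from the four experiments.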